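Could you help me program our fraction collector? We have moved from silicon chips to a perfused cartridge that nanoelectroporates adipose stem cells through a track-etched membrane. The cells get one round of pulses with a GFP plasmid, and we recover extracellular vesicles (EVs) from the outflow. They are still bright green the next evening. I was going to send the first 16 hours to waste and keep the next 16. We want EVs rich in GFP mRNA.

Keep the outflow from the moment you pulse, because the part you planned to discard may be the best. EV mRNA can peak alongside cellular mRNA at about 8 hours, then drop quickly, while particle release peaks nearer 12 hours. Green cells do not show that loading continues.

1. Collect 4-hour fractions through 32 hours, allowing for transit through the tubing. Run untreated and buffer-pulsed cartridges too.
2. Isolate small EVs by size exclusion and count the total particles, N, in each fraction.
3. Treat their RNA with DNase and measure total GFP copies, M, by RT-qPCR against synthetic mRNA standards. Check for plasmid with reactions lacking reverse transcriptase.
4. At each possible cutoff, calculate yield, ΣM, and pooled loading, ΣM/ΣN. Stop where later fractions bring many particles but few copies.
5. Confirm that the pool contains full-length mRNA and makes recipient cells express GFP.

Provisionally, pool hours 0–16, or test ending at 8–12 hours for richer EVs. These timings have a narrow evidence base, so let your cartridge's own fractions decide.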